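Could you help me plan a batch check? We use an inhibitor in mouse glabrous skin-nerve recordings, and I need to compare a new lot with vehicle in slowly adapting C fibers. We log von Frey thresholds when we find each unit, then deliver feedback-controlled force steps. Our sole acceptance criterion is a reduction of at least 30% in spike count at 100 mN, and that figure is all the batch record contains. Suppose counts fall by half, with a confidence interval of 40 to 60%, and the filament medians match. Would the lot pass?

A hasty verdict would hold back a good lot because the filament medians did not move. Matching medians cause trouble when someone uses them to claim that a treatment spares threshold or acts only above it. Filaments come in discrete forces, so that claim calls for a continuous force ramp and a confidence interval on the shift.

Your decision concerns only the number of spikes at 100 mN. Controlled force steps measure that directly, and the count is valid whether the inhibitor raises threshold, weakens firing above threshold, or does both.

Run the comparison as you have designed it. Identify the C fibers, apply the new lot or vehicle, and count spikes over your usual window during the 100 mN step. Calculate the percentage reduction as 100 × (1 − treated mean / vehicle mean), with its confidence interval.

With the numbers you suppose, even the low end of the interval clears your 30% requirement. Enter the reduction in the batch record and accept the lot.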